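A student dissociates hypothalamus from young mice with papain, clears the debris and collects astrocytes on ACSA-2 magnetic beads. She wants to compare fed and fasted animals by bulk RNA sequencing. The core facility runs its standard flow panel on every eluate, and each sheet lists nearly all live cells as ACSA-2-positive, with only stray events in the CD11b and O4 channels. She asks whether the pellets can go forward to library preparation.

Start from what the column holds, which is any cell with enough bound beads. The eluate therefore equals astrocytes plus other retained cells. In forebrain at about four weeks, O4-positive oligodendroglia can make up a third of that sum, probably because some carry the ACSA-2 antigen, and removing them first with anti-O4 beads pays off.

If their fraction is f, perfect removal raises purity from p to p/(1 − f). Her sheets put f near zero in every sample, so purity would barely change. She should lyse the pellets and prepare libraries as planned.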